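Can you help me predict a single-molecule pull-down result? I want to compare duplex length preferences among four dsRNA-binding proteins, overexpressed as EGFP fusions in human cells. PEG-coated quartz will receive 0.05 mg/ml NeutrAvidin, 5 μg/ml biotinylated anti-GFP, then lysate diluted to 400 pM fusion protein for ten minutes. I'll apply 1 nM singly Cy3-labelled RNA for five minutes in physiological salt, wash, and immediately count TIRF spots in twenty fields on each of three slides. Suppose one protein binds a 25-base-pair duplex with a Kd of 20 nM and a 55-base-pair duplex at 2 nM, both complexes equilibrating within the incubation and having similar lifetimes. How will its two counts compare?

Picture one of your tethered proteins as the RNA arrives. For five minutes it binds and releases duplexes, settling at an occupancy equal to the RNA concentration divided by that concentration plus Kd. With free RNA near 1 nM, it is occupied 1/21 of the time by the short duplex, about 4.8%, and 1/3 of the time by the long one. Each RNA carries one dye, so length gives no extra signal.

Then you wash, and any RNA the protein releases is no longer replaced. Equilibration within five minutes implies lifetimes of roughly a minute or two at most, so appreciable loss during twenty fields is likely. However, your two complexes have similar lifetimes, so the same schedule removes the same fraction of each. As a rough example, a one-minute lifetime, a twenty-second wash and a minute of imaging would leave an average of 45% of both signals. The comparison would fail only if lifetimes were so short, around ten seconds or less, that little remained above background.

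A free RNA might also stick to the coating or antibody and be counted. That matters most for the short duplex: background equal to its specific signal would reduce a sevenfold ratio to fourfold. At 1 nM on washed PEG in physiological salt, sticking should be well below that, and an EGFP-only lysate channel gives you the amount to subtract.

You should therefore see about seven times as many specific spots with the 55-base-pair duplex as with the 25-base-pair duplex, at equal protein density and with spots individually resolved. The ratio falls short of tenfold because the tighter interaction is beginning to saturate. Keep the wash-to-image timing the same for both, and expect the earliest fields to give the highest counts and cleanest ratio.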